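Polystyrene beads loaded with oleate-coated quantum dots can show more carboxyl groups by titration, yet couple fewer molecules. The dots probably block useful groups while adding others that only protons reach. A probe that reaches more than the working population overstates it.

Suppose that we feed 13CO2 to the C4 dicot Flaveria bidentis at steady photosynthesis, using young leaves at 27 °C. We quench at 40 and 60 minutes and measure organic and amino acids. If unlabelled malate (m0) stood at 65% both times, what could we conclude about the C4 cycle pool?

A long pulse is also an undiscriminating probe, since anything that eventually takes up label is counted. Slowly labelled, non-photosynthetic malate would swell the count as the extra carboxyls do. We could conclude only that at most 35% is active. Results in grasses differ between laboratories, and in a dicot the overstatement is a suspicion to test.

Quench replicates at 0, 5, 10 and 20 s, with later samples to confirm that aspartate m0 falls in one phase towards zero. If so, aspartate can time the cycle, assuming that active malate labels at a similar rate. Regress malate m0 on aspartate m0, both in percent, across the individual early samples, checking linearity. Take 100 minus the intercept as the active percentage, and compare it with the 35% ceiling.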